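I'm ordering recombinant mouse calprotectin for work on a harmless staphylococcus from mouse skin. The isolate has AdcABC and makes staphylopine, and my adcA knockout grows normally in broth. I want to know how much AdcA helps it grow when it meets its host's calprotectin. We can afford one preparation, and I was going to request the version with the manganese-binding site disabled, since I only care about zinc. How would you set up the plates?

Order the wild type. Disabling that site frees metals that seem to hinder staphylopine-mediated zinc uptake, so your knockout could struggle for a reason the intact protein never creates. Hold background metals steady, avoid surplus manganese, and dose from no inhibition to strong inhibition of the parent. After blank subtraction, divide treated by untreated optical density to get R, then report 1 − R(knockout)/R(parent) per dose. The evidence is thin and may not extend to your isolate or mouse protein. You can check later by running the variant alongside wild type.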